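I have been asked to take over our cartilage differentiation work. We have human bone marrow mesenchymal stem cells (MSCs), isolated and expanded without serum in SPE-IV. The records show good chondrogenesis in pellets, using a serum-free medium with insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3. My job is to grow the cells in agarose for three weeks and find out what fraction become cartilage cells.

The usual move would be to wash away the expansion medium and feed the gels our pellet recipe, but that can leave these MSCs dying by day 10. Losing cell contact and anchorage may be the reason, though nobody has established it. Pellets and embedded chondrocytes both survive in that recipe, so neither would alert me.

What I need above all is to keep 5% SPE-IV in the medium for the whole induction. I cannot assume albumin-containing ITS+ will do, since the protective ingredient is unknown.

I will make high-glucose DMEM with 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. First-passage cells will go into 2% low-melting agarose at 9 million per mL, as 100 µL disks in 24-well plates. I will feed daily for three days, then every two to four days until day 21.

The dose comes from a single laboratory, so I want my own check. I will grow a few disks without SPE-IV and compare live/dead staining in undigested gels around day 10.

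For the final count, I will digest each disk in 500 µL of 100 U/mL agarase for an hour at 37°C. Then I will apply a fixable viability dye, stain surface integrin α10, fix, permeabilize and stain procollagen IIB for flow cytometry. About half the released cells may be dead, possibly from the release itself, so I will gate them out and judge survival from intact gels.

My answer will be the IIB-positive share of live cells. Counting α10 alone would understate it, and total type II collagen includes the nonchondrogenic IIA form. If I see no matrix, I should remember that the collagen may still be inside the cells.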